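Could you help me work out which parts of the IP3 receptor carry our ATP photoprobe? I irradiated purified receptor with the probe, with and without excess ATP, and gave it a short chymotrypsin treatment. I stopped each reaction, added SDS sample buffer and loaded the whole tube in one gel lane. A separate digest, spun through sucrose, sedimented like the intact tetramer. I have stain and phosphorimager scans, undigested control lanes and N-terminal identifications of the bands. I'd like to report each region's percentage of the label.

You can calculate the percentages from the lanes you have. Such figures become misleading when a digest is fractionated in detergent and only the complex's peak is examined, because labeled domains may have separated from it. Your lanes each received an entire reaction, so any detached domain was loaded along with everything else. The sucrose run plays no part in the calculation.

Confirm that the scans are within their linear range, subtract background and adjust for any difference in protein input. For each band, subtract the signal with excess ATP from the signal without it. Divide that difference by the sum of the differences for all receptor bands. Compare this sum with the competable label in the undigested lane to check recovery.

Next, place labeled and unlabeled fragments on the receptor using their N-termini, and group precursors with their products to obtain regional totals. Treat C-terminal ends estimated from mobility as approximate. Report the values as shares of recovered specific label. They depend on crosslinking efficiency, so they do not measure affinity or count ATP sites.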